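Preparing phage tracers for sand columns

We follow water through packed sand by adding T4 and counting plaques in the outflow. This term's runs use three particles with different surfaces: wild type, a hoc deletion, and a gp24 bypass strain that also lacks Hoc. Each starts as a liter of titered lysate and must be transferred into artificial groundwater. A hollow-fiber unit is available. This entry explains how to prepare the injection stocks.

Plaque counts measure infectivity, which a phage can lose even while a membrane retains it.

1. Exchange the strain lacking both gp24 and Hoc by gravity size exclusion. Although Hoc usually matters little for stability, pumped filtration can inactivate this combination.
2. Before pumping that strain, pilot an aliquot beside wild type, because evidence is limited and wild-type yield may overestimate its recovery.
3. Divide output titer × volume by input titer × volume, since concentration masks losses. Scale up only when repeated pilots leave enough infectious tracer.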